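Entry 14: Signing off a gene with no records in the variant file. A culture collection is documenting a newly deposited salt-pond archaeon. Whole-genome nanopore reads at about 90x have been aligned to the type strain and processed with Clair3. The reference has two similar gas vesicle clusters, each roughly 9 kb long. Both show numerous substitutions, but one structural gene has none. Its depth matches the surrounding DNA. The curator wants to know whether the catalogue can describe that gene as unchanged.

**Assessment.** The gene is unresolved so far. Long, similar copies with closely spaced variants can attract each other's reads, even when those reads are accurate. A real substitution then appears as a mixture, which a haploid caller may pass over. Depth can stay normal because reads move in both directions. Successful calls nearby do not clear the gene.

**Diagnosis.**

1. Align the type strain genome against itself with `nucmer --maxmatch --nosimplify`, and list matches with `show-coords -rTH -I 60`. Remove each region's match to itself, then merge what remains into repeat intervals.
2. Compare variant counts per 100 bp in those intervals with the genomic background. Add uncalled pileup differences, because the variant file alone understates density.
3. Examine allele fractions throughout every copy, using single-copy DNA to gauge noise. Nearly all reads should support the reference in an unchanged gene. Suspect mismapping where mixtures clearly exceed that noise, especially if one allele belongs to the sister cluster.
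4. Repeat the calling in Medaka with the appropriate basecaller model. It can find variants that Clair3 drops. Silence from most other callers adds little, since they tend to share the weakness.

**Remedy.**

5. Obtain a separate sequence for each cluster, as this settles the question. Use reads that continue far into unique flanks, ideally both, or a de novo assembly that crosses the cluster. Count the qualifying reads instead of trusting the run's length statistics. Once the mixtures have cleared, compare each consensus with the type strain. Persistent mixtures may indicate additional copies or an impure culture.
6. Enter "unchanged" only when that comparison supports it. Without copy-specific data, enter "no variants called; sequence unresolved in a variant-dense repeat."

**Limits.** Evidence for this failure and for Medaka's advantage is sparse and comes from bacteria. No length or identity cutoff is established. Most repeats behave well, so test suspect loci individually using step 5.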